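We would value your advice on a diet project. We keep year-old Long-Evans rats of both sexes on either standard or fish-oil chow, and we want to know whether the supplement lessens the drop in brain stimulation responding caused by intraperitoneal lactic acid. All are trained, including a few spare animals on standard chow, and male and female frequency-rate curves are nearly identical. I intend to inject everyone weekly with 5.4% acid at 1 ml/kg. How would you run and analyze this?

Hold off on 5.4% until you know what each sex needs. Among young Fischer 344 rats, females lose about as much maximal responding at 1.8% as males do at 5.4%, even with matching baselines. A single 5.4% injection may nearly eliminate their responding and leave it low two weeks on. Simply diluting the acid for everyone could challenge males so lightly that a modest dietary benefit appears only in them.

Little evidence exists on the prolonged depression, and labs do not consistently find the sex difference. Your strain and age also differ, so test the ratio yourself as follows.

First, fit sigmoids to estimate the maximal rate, Rmax, and the half-maximal frequency, EF50. Wait until each stays within 15% of its mean across five sessions.

Next, give your spare rats ascending concentrations at 1 ml/kg, starting low and allowing recovery between injections. Stop escalating in each sex when depression is clear but partial, and avoid 5.4% in females. Score each session as pre-injection Rmax minus post-injection Rmax, and post-injection log EF50 minus pre-injection log EF50. Positive scores indicate depression, and females may show it in Rmax alone.

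Then make the choice that matters most: pick male and female concentrations that lower Rmax by similar amounts. Use each sex's concentration in both of its diet groups, or you could erase the diet effect.

Counterbalance acid, saline and positive-control sessions. For the control, give ketoprofen at 3 mg/kg subcutaneously 30 minutes before acid, expecting mainly a restoration of Rmax. Let return to each rat's original baseline determine when you retest, since a week may be too short and daily difference scores will conceal that.

Finally, compare diets within each sex and give the concentration alongside each result. Sex will be confounded with any difference in concentration, and equal behavioral effects need not mean equal pain or inflammation.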